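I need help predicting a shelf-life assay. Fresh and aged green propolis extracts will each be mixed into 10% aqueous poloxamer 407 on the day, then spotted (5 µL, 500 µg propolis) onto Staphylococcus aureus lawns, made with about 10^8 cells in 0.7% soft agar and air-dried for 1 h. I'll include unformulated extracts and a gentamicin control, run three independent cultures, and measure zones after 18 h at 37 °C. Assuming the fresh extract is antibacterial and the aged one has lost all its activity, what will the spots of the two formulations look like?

Each spot delivers about 500 µg of poloxamer alongside the propolis, so the first question is whether the vehicle could clear the lawn itself. Poloxamer 407 is a large, mild, nonionic surfactant that can reduce adhesion but does little to S. aureus growth, even at gel-forming concentrations above yours. Your cells are also held in soft agar, so the drop should not sweep them aside. Any ethanol or glycol from the extract amounts to a few microlitres at most and should evaporate or diffuse away early in the incubation.

Following the propolis from the tube, you have 100 mg/mL, as much resin as polymer, so some will probably be suspended and some carried in micelles. Mix it well before spotting. As the drop soaks in, the more soluble phenolics enter the agar, micelles carry hydrophobic compounds slowly outwards, and waxes and excess resin stay behind. This retention can limit zone width, but it is unlikely to abolish inhibition directly beneath such a large dose.

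The material left behind could also confuse the reading. Losing antibacterial activity does not remove colour or resin, so both extracts may leave a cloudy, yellowish-brown mark. That should be confined to the drop's footprint, and oblique light or magnification should let you distinguish deposit from growth.

I would expect the fresh formulation to give a growth-free spot, probably stained in the centre, with a modest clear margin. The fully inactive aged formulation should give no inhibition zone, with lawn growing up to and through any stain. Gentamicin should clear normally, and the unformulated extracts should show the same fresh-versus-aged contrast, although the fresh zone may differ in size. A vehicle-only spot would document the background, and I would expect it to be overgrown.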